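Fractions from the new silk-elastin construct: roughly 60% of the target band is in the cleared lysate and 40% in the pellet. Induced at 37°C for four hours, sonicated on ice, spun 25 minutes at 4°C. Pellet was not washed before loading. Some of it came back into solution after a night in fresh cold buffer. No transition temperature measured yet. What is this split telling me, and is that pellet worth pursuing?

The split suggests a mostly soluble construct, with some protein trapped or reversibly associated in the pellet. I'd purify the 60% now and give the pellet one small test. The 40% probably overstates true insolubility, because an unwashed pellet holds lysate and unbroken cells, and the comparison only works if you loaded equal proportions of each fraction.

What came back overnight could be carryover, or protein that phase separated during expression or sonication and redissolved slowly. Whatever remains is probably in unbroken cells or aggregated through its silk blocks, whose beta sheets won't usually come apart on cooling.

To distinguish these, rinse a portion of pellet briefly with cold buffer, then extract it overnight at 4°C in low salt buffer. Sonicate the residue again, and finally treat what's left with 8 M urea. Spin after each step and run matched proportions on a gel. Target in the rinse is carryover, target in the cold extract is reversibly associated, and a release of target with many host proteins after sonication means incomplete lysis. Anything needing urea is properly aggregated. Silk-rich material may need 6 M guanidine, which must be removed before SDS-PAGE.

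If cold extraction or better lysis recovers most of it, add that step to the prep, keeping the extract separate until you know it behaves like the soluble fraction. I'd only pursue the denaturant fraction if you're short of material, since it may aggregate or gel during dialysis. Otherwise, try inducing overnight at 18 to 25°C, sonicating in short pulses in a larger volume, and leaving the lysate on ice for an hour before spinning.

If your elastin blocks are very hydrophobic, check the spin time too. An ELP that is just starting to aggregate near 4°C can stay mostly in the supernatant, but loses more to the pellet the longer you spin. This may not hold for a silk-elastin, so compare aliquots spun cold for 2, 10 and 25 minutes on a gel. If shorter spins save target, use the shortest that still clears the debris.

Once you have some reasonably clean protein, measure turbidity on heating and cooling at about 25 µM in PBS. Do this before heat cycling the whole batch, because silk-elastins can set irreversibly when warm and concentrated. If it doesn't clear on cooling, use chromatography, and keep stocks dilute and cold.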